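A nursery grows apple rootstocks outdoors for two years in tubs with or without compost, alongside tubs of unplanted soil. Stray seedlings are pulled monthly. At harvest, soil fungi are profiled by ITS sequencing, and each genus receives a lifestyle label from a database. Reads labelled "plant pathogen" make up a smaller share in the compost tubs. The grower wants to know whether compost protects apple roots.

Start from how the number is made. Let p(i) be variant i's share of a sample's reads. The pathogen share is G = Σ p(i), summed over genera that typically attack some plant. Apple appears nowhere in that definition.

An outdoor tub also acquires mosses and liverworts, which stay when seedlings are pulled. Hence G = A + B, where A covers fungi that could attack apple and B covers specialists on other hosts. Taking differences between treatment means gives ΔG = ΔA + ΔB. If compost suppresses a moss parasite, G can fall while A stays constant. Testing G alone cannot answer the grower, so the sum must be taken apart.

1. Establish which hosts were present. Score moss, liverwort and weed cover in every tub, using photographs if necessary.
2. Since ΔG = Σ Δp(i), each variant's contribution is Δp(i)/ΔG. Rank these, and test genera individually with negative binomial models and false discovery rate correction.
3. Verify the leaders' identities and recorded hosts, separating apple pathogens, generalists and specialists on other plants. Absence from unplanted tubs cannot place a fungus in A, because trees also change shade, moisture and accompanying organisms.
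4. Refit without the dominant taxon, then without all specialists on other hosts, and report each effect size beside the original. Together with the host check, this matters most. Refit diversity too, since suppressing a dominant taxon raises evenness.
5. If the effect vanishes, report it as that taxon's response. If its host is moss, there is no clear evidence of protection. If plausible apple pathogens carry the effect, even one dominant one, protection deserves testing.
6. Confirm the host by sequencing moss and apple tissues separately and relating the taxon's abundance to moss cover.

The algebra is general, but evidence for moss as the cause is thin, so let the nursery's own taxon table decide.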